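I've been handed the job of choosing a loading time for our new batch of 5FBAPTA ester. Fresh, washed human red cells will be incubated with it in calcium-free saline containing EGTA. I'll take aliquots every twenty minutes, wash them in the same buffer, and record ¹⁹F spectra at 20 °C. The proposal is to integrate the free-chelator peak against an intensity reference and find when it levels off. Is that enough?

When would a single integral let me down? If calcium were entering these cells, I would have the usual complex near 5.9 ppm to count, along with a broad peak near 7.3 ppm that shows at 37 °C but not at 20 °C. Skipping the broad one loses about a third of the calcium-dependent signal in warm lysates. For an uptake experiment I would therefore wash, lyse, record warm and count it as bound, without assuming that this made my calcium figures more correct.

Here, though, the cells stay in calcium-free saline with EGTA throughout. The broad peak depends on calcium entry, and this medium supplies no calcium to enter, so the peak will be absent. Warming and lysing every aliquot to find it would add work without helping me choose a loading time. What I need to follow is the build-up of free chelator as the ester is cleaved.

I'll keep the cell quantity and acquisition settings constant, integrate the 0 ppm peak at 20 °C as proposed, and choose the earliest time on the plateau.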